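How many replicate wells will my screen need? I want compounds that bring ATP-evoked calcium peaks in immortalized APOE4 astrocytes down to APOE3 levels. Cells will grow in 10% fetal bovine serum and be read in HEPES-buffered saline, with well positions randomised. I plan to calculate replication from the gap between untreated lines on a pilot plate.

**Best answer:** Edge effects are the familiar concern, but randomising keeps them from favouring either line. What matters is the last-minute medium swap, because preparing live cells can shift the very state you want to measure. Harsh ribosome-stalling treatment, meant to preserve a protein's association with ribosomes, can likewise reduce it, probably by provoking a shutdown of translation initiation.

Here your APOE3 reference will rise, so the pilot will suggest that no affordable number of wells is enough.

Just 2-5 minutes without serum, probably through lipoprotein loss, lifts APOE3 peaks to APOE4 levels and removes a roughly 2.5-fold window. Run the pilot and screen with 10% serum from one lot in the washes, wells and ATP solution, resting cells 20-30 minutes after loading. Keep serum-free wells as a separate condition. Then calculate replication from the gap and variance in serum, across at least three passages.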